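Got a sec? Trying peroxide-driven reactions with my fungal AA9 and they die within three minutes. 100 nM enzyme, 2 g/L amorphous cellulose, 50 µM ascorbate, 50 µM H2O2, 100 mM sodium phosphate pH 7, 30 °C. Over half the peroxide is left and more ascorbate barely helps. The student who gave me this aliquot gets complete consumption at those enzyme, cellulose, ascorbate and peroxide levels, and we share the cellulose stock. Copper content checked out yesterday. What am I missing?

My best bet is your phosphate buffer, since buffer isn't among the conditions you matched. Leftover peroxide and little rescue by ascorbate point to enzyme inactivation, so a fresh enzyme spike should restart it.

1. Phosphate can hasten inactivation of some AA9s during peroxide-driven turnover, even with fully loaded enzyme. It can also slow copper reduction, but extra ascorbate should ease that. Sensitivity varies between enzymes, so try 50 mM MOPS at pH 7 and 30 °C, and ask which buffer and pH the student uses.
2. Your mixing order may expose reduced, unbound enzyme to peroxide. Preincubate with cellulose for 15 minutes, add peroxide, then start with ascorbate, shaking throughout.

Run both buffers side by side with that order, plus enzyme-free blanks. Follow the whole curve, since initial rates can look alike. If only phosphate fails, switch. If both work, it was the mixing. If both fail, have the student run your aliquot, and meanwhile add peroxide in 10 µM portions.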